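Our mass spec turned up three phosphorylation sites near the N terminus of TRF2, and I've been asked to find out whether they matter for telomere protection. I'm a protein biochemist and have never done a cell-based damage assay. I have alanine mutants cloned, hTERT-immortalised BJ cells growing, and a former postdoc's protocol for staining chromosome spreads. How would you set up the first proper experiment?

I'd replace endogenous TRF2 with your mutants and count damage foci at telomeres.

1. Stably express shRNA-resistant wild type, triple alanine mutant, triple aspartate phosphomimetic or empty vector, then knock down TRF2. Include a control shRNA.
2. Confirm knockdown, matched expression and telomeric localisation.
3. After five to seven days, combine 53BP1 staining with telomere FISH on untreated coverslips of every line, which is easier than spreads. Empty vector should score strongly positive and wild type low.
4. Stain spreads for γH2AX and telomeres after 2, 6 and 24 h of 100 ng/ml colcemid. Arrest itself deprotects telomeres after about four hours, so time it exactly. Your sites might matter only then. Alanines could reduce the signal, but so does overexpressed wild type, so compare with control shRNA too.
5. Score 100 nuclei or 30 spreads per condition, blind, in three independent experiments.

Foci at 2 h usually come from interphase, but an excess with normal coverslip counts suggests the mutation speeds up mitotic deprotection.

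Practise on parental cells first, and follow any difference with single mutants.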